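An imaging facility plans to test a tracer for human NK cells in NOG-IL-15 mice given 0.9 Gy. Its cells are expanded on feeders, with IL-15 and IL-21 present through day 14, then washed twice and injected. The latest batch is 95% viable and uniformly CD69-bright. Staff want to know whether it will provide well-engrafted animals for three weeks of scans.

The telling detail is that cytokines are present right up to harvest, so CD69-bright, highly activated cells will enter irradiated hosts.

**1. What could go wrong despite the good viability and two washes?**

The mice may lose weight within 24–48 hours as human IFN-γ rises in their plasma. The loss is usually temporary, but some donors' cells make it severe. Viability shows only that cells are alive, and washing changes their medium without switching them off.

**2. What should the facility do differently?**

Two to four days before injection, staff should wash the cells and replate them at about one million per mL in RPMI with 10% serum, adding no cytokines from then on. Transgenic IL-15 supports the cells after transfer, with no apparent cost to engraftment.

**3. How will they know it worked?**

CD69 should decline while viability, CD16, NKp46 and NKG2D hold. Since the approach has had little testing, each donor needs a pilot in irradiated mice showing steady weight, little or no plasma human IFN-γ, and human CD45⁺CD56⁺ cells at three weeks.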